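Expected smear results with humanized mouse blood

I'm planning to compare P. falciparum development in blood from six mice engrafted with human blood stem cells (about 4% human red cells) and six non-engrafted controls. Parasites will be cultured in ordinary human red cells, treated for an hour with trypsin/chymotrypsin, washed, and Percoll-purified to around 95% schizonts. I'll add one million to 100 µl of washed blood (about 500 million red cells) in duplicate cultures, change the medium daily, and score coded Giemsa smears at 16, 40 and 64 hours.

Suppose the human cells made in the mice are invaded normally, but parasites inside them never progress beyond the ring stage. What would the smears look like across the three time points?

The schizonts should rupture within hours, releasing merozoites among roughly 20 million human red cells per engrafted culture. Could ordinary red cells carried over with the inoculum support growth and hide the arrest? They number only about 50,000, some 400-fold fewer, and the protease treatment makes them poor targets, so their contribution should be negligible.

The starting parasitemia is about 0.2% of all cells, and many merozoites will be lost among mouse cells, so expect low counts. Normally, you would see rings at 16 hours, pigmented trophozoites and schizonts at 40 hours, and a new generation of rings at 64 hours. Non-engrafted controls should show at most occasional rings that fail to develop.

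With ring arrest, engrafted blood would show normal-looking rings at 16 hours, above the control background. At 40 hours, it would still contain only rings, some shrunken, with essentially no trophozoites or schizonts. At 64 hours, there would be no fresh wave of rings, just lingering or pyknotic forms, with parasitemia flat or falling.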